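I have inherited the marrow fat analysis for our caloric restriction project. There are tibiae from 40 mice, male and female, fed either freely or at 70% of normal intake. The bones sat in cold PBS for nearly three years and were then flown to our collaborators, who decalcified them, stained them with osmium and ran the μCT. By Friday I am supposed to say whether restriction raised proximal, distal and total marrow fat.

I should score every cortex as intact or ruptured before segmenting, and take my primary proximal and total results from intact bones alone. Tibiae with this history can split at the proximal shaft and lose marrow. A threshold would read them as lean, possibly erasing even a strong diet effect. Bright distal staining cannot reassure me, because that region tends to be spared.

I will hide the diet labels, adjust contrast until the faint cortex shows, and scroll through the cross-sections for a broken wall with missing or escaping marrow. Narrow vascular canals and sparse stain alone do not count.

Then I will apply one threshold, tally ruptures by group and handling, and compare ruptured with intact bones within each sex and diet. I expect lower proximal and total fat but similar distal fat. If that holds, undamaged distal regions stay in. My report will give sample sizes by region and plot ruptured bones separately.

Neither storage nor flying is a proven cause, so the images must decide. If every wall is whole, I can analyse as usual.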